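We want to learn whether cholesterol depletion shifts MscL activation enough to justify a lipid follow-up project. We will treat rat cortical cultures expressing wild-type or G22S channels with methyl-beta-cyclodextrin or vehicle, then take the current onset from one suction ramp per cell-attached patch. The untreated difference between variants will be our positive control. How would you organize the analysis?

That control could look flat. The variants share nearly one threshold for partial responses, which are small bursts, while G22S needs roughly 50 mmHg less for full responses, which are large, quiet and sharply closing. Early ramps often give partial ones, at least anecdotally, and averaging mixes both.

Pilot about ten identical ramps per patch in every condition, since depletion's effect on this pattern is unknown. Classify waveforms blind and report patches lacking full responses. Reserve partial responses and spikes for questions about firing, and base the follow-up decision on per-cell full thresholds.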